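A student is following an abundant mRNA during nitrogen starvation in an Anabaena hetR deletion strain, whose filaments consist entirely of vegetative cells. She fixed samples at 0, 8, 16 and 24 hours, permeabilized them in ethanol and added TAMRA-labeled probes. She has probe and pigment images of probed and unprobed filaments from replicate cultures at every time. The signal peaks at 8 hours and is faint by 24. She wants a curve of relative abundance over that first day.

The natural first move is to subtract autofluorescence and plot what remains against time. That is the right analysis here, as the origin of the signal shows.

After removal of detector background, a cell's probe-channel intensity can be written as

P = c × a × m + F,

where m is transcript abundance, a is the fraction accessible to probes, c is a constant for the probes and microscope, and F is autofluorescence.

The corrected intensity follows m as long as a stays roughly steady. That condition can fail in heterocysts, whose new envelope probably blocks access around 24 hours and becomes leakier later. A blank heterocyst therefore calls for further sampling. This strain makes no heterocysts and never builds that envelope, so that reason to extend the series is absent.

What remains is to estimate F. In vegetative cells it is approximately proportional to the pigment-channel intensity Q, giving F = k × Q. Hence P − k × Q is approximately proportional to m.

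1. Outline the cells and measure background-subtracted P and Q in images taken with identical settings.
2. Calculate k = P/Q from unprobed cells, where the probe contributes nothing. Use the control from each time, because starvation changes pigmentation.
3. Calculate S = P − k × Q for every probed cell. The same calculation should leave unprobed cells scattered around zero.
4. Average S within each culture and time, then divide by that culture's 8-hour mean. The constant factors cancel, leaving abundance relative to the peak.
5. Plot the means with the variation between cultures, marking values indistinguishable from unprobed cells as undetected.

With probe specificity established in the usual way, the student can read the curve directly: the message accumulates early and has declined by 24 hours.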